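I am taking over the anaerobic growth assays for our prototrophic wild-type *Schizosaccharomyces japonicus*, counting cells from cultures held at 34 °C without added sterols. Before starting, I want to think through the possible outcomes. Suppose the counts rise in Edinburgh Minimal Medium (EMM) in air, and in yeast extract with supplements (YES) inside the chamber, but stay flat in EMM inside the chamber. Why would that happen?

That would match a known failure whose cause remains unknown, so I can't blame temperature or an ingredient. The species multiplies without oxygen or sterol supplements, sometimes at about its aerobic pace in EMM at 37 °C, but EMM results vary from lab to lab.

I'll check ours at 34 °C, preculturing anaerobically in each purged medium and subculturing when exponential growth ends. Live *S. pombe*, treated identically, must stop dividing. If EMM sustains my strain, it stays. If anaerobic EMM alone fails, even in preculture, my assays move to YES.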